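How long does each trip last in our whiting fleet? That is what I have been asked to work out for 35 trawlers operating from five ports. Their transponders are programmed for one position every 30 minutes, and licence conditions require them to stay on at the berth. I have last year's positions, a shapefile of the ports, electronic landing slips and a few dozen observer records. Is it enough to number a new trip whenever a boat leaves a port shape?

That rule needs a position inside the port, and despite licence conditions, perhaps one trip in eight will be missing one at an end. A missed stay can more than double an apparent duration, and labelling the gap does not fix it.

Remove speeds over 14 knots and tabulate silences near ports. Unless they are negligible, proceed as follows.

1. Draw port zones of up to 10 nautical miles, smaller where boats fish or pass.
2. For each silence, calculate its length minus (d1 + d2)/v, using the port distances on either side and cruising speed. Split where an approaching boat reappears departing with time left for a stop. Adjust the cutoff for each port using known trips.
3. Confirm ports from landing slips, rejecting any the boat could not have reached.
4. Add travel to the berth at both ends, using distance over speed for small zones and average gap-free times, by port and direction, for large ones.
5. Delete trips with about four positions or fewer.

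Expect agreement with observers to about an hour, and plot the exceptions.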